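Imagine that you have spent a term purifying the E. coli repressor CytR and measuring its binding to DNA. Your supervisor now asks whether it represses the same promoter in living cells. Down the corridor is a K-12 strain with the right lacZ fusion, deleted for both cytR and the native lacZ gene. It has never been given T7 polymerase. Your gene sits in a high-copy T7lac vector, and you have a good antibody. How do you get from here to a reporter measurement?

Most of you would order subcloning primers, because you learned that T7 vectors need T7 polymerase. For purification yields, they do. But many regulators work at a few hundred molecules per cell, and a high-copy T7lac plasmid can exceed that in an ordinary host. What is more, IPTG can still turn the amount up. The mechanism is unsettled and the evidence covers little ground, but one blot might save you a week.

Put the plasmid straight into the reporter strain. Crowd your doses at the bottom, at 0, 3, 5, 10 and 15 micromolar, and add 100 and 1000 to explore the top. Collect every culture at an OD600 of 0.6, load equal total protein, and probe alongside wild-type cells. Choose your working dose from those bands. Then measure the reporter against empty vector given the same IPTG, since uninduced cells may contain repressor too.

When should you order those primers? Order them if you see no protein or no response. And if you need native levels or a real off state, build a tightly controlled low-copy or chromosomal version.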